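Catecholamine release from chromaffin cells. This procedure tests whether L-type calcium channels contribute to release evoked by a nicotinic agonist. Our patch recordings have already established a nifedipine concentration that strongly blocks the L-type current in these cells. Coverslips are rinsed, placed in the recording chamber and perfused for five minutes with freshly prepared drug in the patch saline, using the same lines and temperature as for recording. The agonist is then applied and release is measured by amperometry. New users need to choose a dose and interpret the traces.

1. Check what solution carries the drug. A blocker calibrated in saline can lose much of its effect within minutes in culture medium, even without serum, so assays in medium need block measured with incubated medium. Here the drug stays in the patch saline under the recording conditions, and the existing calibration applies.

2. Use the established concentration. Raising it would add little block and would increase the risk of affecting other channels.

3. Shield the solution from light, as you do when recording, because nifedipine is light sensitive.

4. Alternate drug and vehicle coverslips, keeping the solvent concentration and stimulus identical. This prevents solvent effects or drift over the day from looking like inhibition.

5. Integrate the amperometric current over a fixed window, since charge reflects the amount of catecholamine detected. Calculate percentage inhibition as 100 × (1 − charge with drug / charge with vehicle).

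6. Interpret the result as usual. Reduced release supports a contribution from L-type channels. Unchanged release, if precisely measured, argues against a large contribution, because strong block is established under these conditions.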